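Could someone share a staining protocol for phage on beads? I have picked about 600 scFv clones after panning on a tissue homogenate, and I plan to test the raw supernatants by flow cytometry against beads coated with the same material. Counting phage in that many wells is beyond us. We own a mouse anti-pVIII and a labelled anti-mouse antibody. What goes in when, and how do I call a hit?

The choice that matters most is to add anti-pVIII while the supernatant is still on the beads. ELISA habit says to wash first, but some phage cling nonspecifically through PBS washes and then stain well. With unknown titres, you risk picking clones for their yield. Leaving the free phage in can hold background low across roughly 10^8 to 10^10/mL. The likely, though untested, reason is that they capture excess antibody and take it with them when you finally wash.

1. Attach your extract covalently to 300 nm carboxyl magnetic beads. Make sure antibodies against proteins in the extract recognise them.
2. Dilute phage with no scFv across your expected titres, and stain the series with and without an early wash. Use whichever gives the most level, reproducible background. Include a known binder if you can, since competition may cost some signal.
3. For the screen, combine 100 µL of supernatant with 40 µL of beads (about 200 ng of protein) and leave overnight at 4°C.
4. Unless your controls favoured washing, add anti-pVIII directly at 1 µg/mL. Don't even spin beforehand. Shake for an hour at room temperature.
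5. Pellet at 8,000 × g for 10 minutes, or as your beads and plates allow. Discard the liquid and wash once with PBS.
6. Stain with secondary at about 4 µg/mL, then take the geometric mean of 10,000 events.
7. Divide by the average of the control dilutions. Twofold or more is a usable, arbitrary definition of a hit.

Titre and sequence those hits and try them on tissue sections. Expect some to fail, as this is only a prescreen and brightness also depends on yield, display and antigen abundance.

The evidence is narrow, so rely on step 2 for detergent washes, blockers, other beads or other titres. Repeat it before using more primary, which could erase the benefit.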